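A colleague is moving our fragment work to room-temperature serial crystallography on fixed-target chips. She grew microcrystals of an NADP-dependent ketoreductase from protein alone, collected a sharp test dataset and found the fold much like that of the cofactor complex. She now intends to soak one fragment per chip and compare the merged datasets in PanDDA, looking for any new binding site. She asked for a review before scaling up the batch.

Grow the batch with saturating NADP, unless that pocket is your target. Aim for occupancy above 95%, estimated as L/(L + Kd), where L is free cofactor. Without NADP, nearby loops may stay mobile even in sharply diffracting crystals with the expected fold. Merging microcrystals does not remove differences between chips, and PanDDA can report those loop differences as a flood of false events. The supporting evidence is narrow and comes from conventional crystals, so run solvent-only chips first and check that the loops stay quiet.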